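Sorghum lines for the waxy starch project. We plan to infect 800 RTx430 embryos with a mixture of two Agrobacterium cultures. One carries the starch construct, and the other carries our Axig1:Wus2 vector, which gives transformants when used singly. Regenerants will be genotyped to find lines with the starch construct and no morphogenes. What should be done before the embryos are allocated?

1. Obtain pGL190, because this PLTP-driven Wus2/Bbm vector works as a helper. Axig1:Wus2 can fail in that role despite working singly, although evidence is limited.
2. Split one batch between the helpers, using the same starch culture and single-culture controls, so that embryo quality cannot explain a difference.
3. Count independent, morphogene-free starch events per embryo, since early fluorescence shows only delivery and plant totals include duplicates.
4. If both fail, check delivery, selection, embryos and construct. Otherwise, scale up with pGL190 unless ours matches it.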